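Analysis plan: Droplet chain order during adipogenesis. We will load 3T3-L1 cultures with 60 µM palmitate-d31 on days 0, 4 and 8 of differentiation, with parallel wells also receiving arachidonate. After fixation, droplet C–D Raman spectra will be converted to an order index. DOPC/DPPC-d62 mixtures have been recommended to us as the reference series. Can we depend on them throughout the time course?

Rationale. Conventional oleic/palmitic-d31 standards respond to mixing ratio, yet impose the wrong band shape on palmitate-loaded droplets in fixed HeLa cells. DOPC/DPPC-d62 at 0–8 accounts for nearly all of the HeLa range, with those droplets close to DPPC-d62 alone. This makes it a good candidate for adipocytes, whose droplets need not behave identically.

Qualification. At each stage, droplets from both treatments will be overlaid on dried spots of both series at ratios 0, 1, 2, 4 and 8, all at the imaging temperature. Acceptance requires consistent spectra within spots and close agreement with both cellular extremes. A small offset in the most ordered droplets is acceptable.

Estimation. The accepted series will be prepared in increments of 0.5 and sampled at about ten positions per spot. After normalization over 2000–2300 cm⁻¹ and interpolation, each droplet will be modeled as reference, background and linear baseline. The fitted ratio will be interpreted solely as order.

Decision. We will adopt DOPC/DPPC-d62 for every stage that qualifies and tabulate out-of-range droplets separately by day.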